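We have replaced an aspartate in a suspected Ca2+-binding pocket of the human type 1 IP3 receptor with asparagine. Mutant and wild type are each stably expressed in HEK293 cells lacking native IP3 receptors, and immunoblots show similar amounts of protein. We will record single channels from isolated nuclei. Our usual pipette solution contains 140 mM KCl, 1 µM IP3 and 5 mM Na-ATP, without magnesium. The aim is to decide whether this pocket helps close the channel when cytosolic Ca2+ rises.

The primary genotype comparison will use 100 µM Na-ATP and 1 µM IP3, without Mg2+. Free ATP tunes Ca2+ sensitivity with an EC50 near 150 µM. Our usual 5 mM is saturating and can make an inhibition-defective mutant close like wild type, even if IP3 is changed.

We will measure open probability (Po) at 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+. Lower ATP shifts the curve rightward, so we will extend the range if necessary and concentrate replicates where wild-type Po falls. We will repeat the series at 5 mM ATP as a secondary condition and confirm differences at 10 µM IP3. Free Ca2+ will be chelator-buffered, calculated and measured for each ATP level.

Each limb will be fitted separately to Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p), with asymptotes A1 and A2, midpoint K and slope p. Higher mutant Po on the falling limb, with unchanged activation and no opening without IP3, will indicate selectively weakened inhibition. Matching curves at 5 mM will not overturn that conclusion.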